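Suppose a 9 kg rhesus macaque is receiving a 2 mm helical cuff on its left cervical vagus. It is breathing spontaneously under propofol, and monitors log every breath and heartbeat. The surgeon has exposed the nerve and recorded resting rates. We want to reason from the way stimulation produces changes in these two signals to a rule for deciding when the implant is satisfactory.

Current can excite whatever the cuff encloses. Vagal activation slows breathing markedly after about 15 seconds and the heart slightly, whereas sympathetic activation accelerates the heart. Since the rhesus sympathetic trunk can adjoin or join the vagus, an unopened epineurium may combine these effects, letting acceleration win. Therefore, separate the trunk first, opening shared coverings but sparing fascicles. Next, outlast the delay with 30-second trains, requiring respiratory change, 100 × (rate − baseline) / baseline, repeatedly below −20%. Tachycardia implies possible capture, a thinly documented inference that you test by inspecting, reseating and restimulating.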